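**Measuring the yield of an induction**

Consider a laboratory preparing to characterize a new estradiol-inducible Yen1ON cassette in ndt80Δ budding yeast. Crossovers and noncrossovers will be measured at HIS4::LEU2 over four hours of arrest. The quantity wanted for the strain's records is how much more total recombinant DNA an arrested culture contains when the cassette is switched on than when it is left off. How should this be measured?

Arrested ndt80Δ cells go on making double-strand breaks, and noncrossovers go on accumulating at this hotspot without any inducer. Continuing breakage also tilts Yen1ON's products toward crossovers, whereas the two classes are about equal once breakage ends. An investigator who wants to know how previously accumulated junctions are resolved must therefore let them form, stop new breaks, and only then induce.

Here, however, the quantity sought is the net effect of induction on total products. An extra recombinant counts equally whether it comes from an old junction or a recent break. The ordinary arrest with an uninduced control measures exactly this, however the extra molecules arise. Stopping breaks would change the conditions whose yield is wanted.

The procedure is as follows.

1. Sporulate a single culture until the planned induction time, and withdraw a baseline sample.
2. Divide it between two matched flasks, adding β-estradiol to one and vehicle to the other. Using one parent culture gives both the same synchrony and starting level of products.
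3. Incubate with identical temperature and aeration, and harvest both after four hours.
4. Measure crossovers and noncrossovers on the same scale, as percentages of hotspot DNA, and add them to obtain the total for each sample.
5. Calculate net yield = final induced total − final uninduced total. The shared baseline cancels, although it remains useful for showing how much the background grew.
6. Repeat with independent sporulations, calculating the difference within each pair.

The vehicle flask is the essential control. Comparing the induced culture only with its baseline would credit the cassette with noncrossovers that would have formed anyway.

The laboratory should use its existing strain and record the mean paired difference, with its spread, as the net yield of induction.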